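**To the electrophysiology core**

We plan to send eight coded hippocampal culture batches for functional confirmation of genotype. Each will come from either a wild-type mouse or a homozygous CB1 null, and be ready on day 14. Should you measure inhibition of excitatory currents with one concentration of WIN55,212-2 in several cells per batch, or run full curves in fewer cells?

**Reply**

Judging a component by one powerful stimulus can overlook partial loss, much as an aged mouse's ear can emit nearly normal sounds despite losing many hair cells. WIN responses can likewise persist through serious CB1 impairment, probably thanks to spare receptors. Results vary by lab, so studies of partial loss should check with the endocannabinoid 2-AG and the partial agonist THC.

Such masking needs some working receptors, however, and your nulls have none. Take the single-concentration option. We will record a stable baseline, apply 100 nM WIN, and measure inhibition in several cells per batch. Wild-type currents should fall markedly, while null currents should stay near baseline. We will assign each batch on that basis before you break the code.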